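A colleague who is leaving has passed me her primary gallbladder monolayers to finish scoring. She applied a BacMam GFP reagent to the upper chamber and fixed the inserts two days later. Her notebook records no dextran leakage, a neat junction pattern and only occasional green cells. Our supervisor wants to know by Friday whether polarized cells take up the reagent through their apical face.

It's tempting to score whatever faces the medium, but that could include unpolarized cells riding on a perfectly tight sheet. With so few positives, they might explain everything.

So each green cell gets orthogonal confocal sections. Is its nucleus level with its neighbors', and does it share their junctions, or is there a complete layer underneath? I'll count the two kinds separately and base the rate on sheet members alone. Riders could also be transduced cells that were squeezed out. Before discounting them, I need mock-treated inserts, shorter incubations and surface washes.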